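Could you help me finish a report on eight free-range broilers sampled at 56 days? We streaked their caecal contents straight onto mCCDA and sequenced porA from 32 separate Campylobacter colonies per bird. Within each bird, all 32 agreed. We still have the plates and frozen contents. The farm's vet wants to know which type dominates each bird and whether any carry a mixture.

All your sequences came from separate colonies. Even without enrichment, these can all represent a minority type while other abundant types grow alongside, so further picks will not settle either question. Harvest each whole plate, confluent growth included, and extract DNA from that and from bead-beaten frozen contents. Amplify the porA short variable region from both and sequence deeply. Judge mixtures and approximate abundance from the contents, and culturability from the harvest. For now, tell the vet that each bird yielded one type among 32 colonies, and that other abundant types remain possible.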